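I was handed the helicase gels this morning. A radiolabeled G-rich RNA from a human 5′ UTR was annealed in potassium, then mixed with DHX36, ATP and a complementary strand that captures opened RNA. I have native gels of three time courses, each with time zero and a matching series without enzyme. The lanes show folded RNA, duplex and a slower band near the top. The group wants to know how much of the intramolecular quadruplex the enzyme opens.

Intramolecular and intermolecular quadruplexes yield the same duplex. My slow band could be intermolecular and supply all the product while the intramolecular form stays folded. I'll check that it appears without protein and diminishes after annealing in lithium.

Then I'll plot every species as a fraction of its whole lane over time. With m as the intramolecular fraction, unfolding is 1 − m(t)/m(0). Evidence for such selectivity is thin, so my replicates must decide whether m falls more than with trap alone. If it stays flat, I'll report no detectable intramolecular unfolding, however much duplex forms.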